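When two agents can do one job, stopping either makes it look idle. On endothelial cells in serum, the protein annexin A2 is clipped by plasmin and by a second protease, probably from the serum. Their products are so alike that inhibiting either leaves a similar band on a blot. Protection takes both inhibitors.

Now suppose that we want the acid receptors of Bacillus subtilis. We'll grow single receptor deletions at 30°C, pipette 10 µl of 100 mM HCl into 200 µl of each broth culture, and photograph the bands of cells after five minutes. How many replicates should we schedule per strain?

We are again removing one agent at a time and seeing only the end product, so a substitute could hide the loss. Receptors are our proteases, and a normal band could acquit a real sensor.

Unlike the inhibitors, our dose adds another problem: it can acidify the entire chamber. In Helicobacter pylori, probably for that reason, a bandless mutant can still flee acid perfectly well. Suspect the same here, because replicates, complementation and salt controls would all miss it.

So schedule at least three movies per strain instead, including combined deletions. Feed 25–100 mM HCl through a microinjection needle at about 0.4 picolitres per minute, leaving bulk pH unchanged, and count nearby swimmers over the first 10–30 seconds.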